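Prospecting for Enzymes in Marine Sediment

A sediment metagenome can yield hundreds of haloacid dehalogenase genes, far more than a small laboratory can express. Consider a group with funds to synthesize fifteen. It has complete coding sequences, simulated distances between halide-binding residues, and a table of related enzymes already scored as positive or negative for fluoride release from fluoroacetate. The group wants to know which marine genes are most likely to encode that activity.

Rank the genes with a classifier trained on the assayed relatives. Align all the proteins at full length, keeping both termini, one-hot encode the variable columns, and fit a 1,000-tree random forest. Order mostly diverse candidates with probabilities above about 0.8, plus a few lower scorers.

Leave the simulated distances out of the decision. Neither a compact pocket nor clade membership reliably marks a defluorinator, and specificity depends partly on residues beyond the active site, especially the C-terminus. The classifier is only lightly validated, so test it on withheld sequence clusters and assay every pick.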